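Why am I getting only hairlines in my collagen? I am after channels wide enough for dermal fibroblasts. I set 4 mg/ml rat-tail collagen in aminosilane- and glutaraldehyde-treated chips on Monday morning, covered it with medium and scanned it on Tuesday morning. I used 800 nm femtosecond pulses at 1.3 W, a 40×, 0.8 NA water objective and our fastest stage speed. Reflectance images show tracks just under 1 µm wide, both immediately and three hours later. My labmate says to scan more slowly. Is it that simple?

Yes, your labmate's reading fits. Missing lumens can have another cause when collagen is written straight after gelation, because a bubble then opens a channel that shuts as the gas goes. However, your gel spent Monday to Tuesday under medium, which is the day of ageing this collagen needs. Your tracks were also thin from the outset. Widths of 0.5–1 µm are typical of a dose below the cavitation threshold, so carry on with an ordinary dose calibration.

1. Use a chip prepared on the same schedule, and keep the wavelength, objective and power as they are.

2. Write a row of test lines at progressively lower speeds. Dose scales as power divided by speed, so every halving of the speed doubles it.

3. Note where bubbles begin to form. The transition may lie somewhere near 2 × 10⁵ J/cm², but it depends on the system, so trust your own test lines. Above it, expect lumens of roughly 8–10 µm.

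4. Make a separate row at each depth in your design. Over the range of 50–200 µm, deeper horizontal channels come out narrower and need their dose adjusted.

5. Leave the chip until no bubbles remain. Some disappear in under a minute, while others take two hours. Then take confocal reflectance cross-sections and choose the speed that gives the width you want at each depth.

6. Write the real channels at those speeds. When they too are free of gas, check their widths and pass fluorescent beads of around 0.5 µm through them. Finish this before adding fibroblasts, which would block the beads.

For single-file movement, try about 8 µm first and see how your fibroblasts respond. Going smaller makes entry harder, and going up to 12 µm improves connectivity at the cost of admitting several cells at once. Your casting routine can stay as it is.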